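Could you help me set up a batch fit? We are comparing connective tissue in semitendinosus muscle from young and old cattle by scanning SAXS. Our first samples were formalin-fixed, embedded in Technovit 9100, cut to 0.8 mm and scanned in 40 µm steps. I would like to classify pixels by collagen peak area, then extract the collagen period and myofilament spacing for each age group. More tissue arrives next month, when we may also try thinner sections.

Hold off on that classification, because your slabs may have no collagen peaks even where collagen is plentiful. Technovit 9100 embedding can abolish the D-period series while sparing the myofibril (1,0) and (1,1) reflections, which broaden and move to about 1.4 times their native q. The mechanism is unknown. You could not predict it from collagen's toughness, or from ethanol alone, which tends to remove the muscle peaks instead.

First, sum meridional profiles over visible connective tissue and look for q = 2πn/D, taking D as 64–67 nm. If the series is missing, drop collagen from the fit and classify regions using a stained neighbouring section. Do not attribute the absence to age, disease or lack of collagen.

Second, move your muscle windows, or they will miss the peaks. Divide native positions by 0.7. Until you have your own reference, start near 0.25 and 0.43 nm⁻¹.

Third, adjust those guesses using summed equatorial sectors. Then run two Gaussians plus background on every pixel, leaving plenty of freedom in centre and width, and convert with d = 2π/q.

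Fourth, verify that the centres differ by a factor near √3 and that the intensity lies at right angles to the fibres. Expect spacings roughly 30% below native, and label them as changed by processing.

Fifth, when the new tissue comes, scan an untreated piece and another removed just before embedding. Untreated muscle sometimes lacks peaks too, and these controls will locate any loss.

Sixth, reserve tissue in formalin alone for your collagen period comparison. Paraffin after brief fixation is a fallback, though it shortens the period by about 2%. Fit orders five and six, since order three can overlap muscle. A stronger sixth relative to the fifth suggests dehydration.

These figures rest on very little material, so confirm them in a pilot scan. Do that at any new thickness too, because sections of a few tens of micrometres may give poor signal at short exposures.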